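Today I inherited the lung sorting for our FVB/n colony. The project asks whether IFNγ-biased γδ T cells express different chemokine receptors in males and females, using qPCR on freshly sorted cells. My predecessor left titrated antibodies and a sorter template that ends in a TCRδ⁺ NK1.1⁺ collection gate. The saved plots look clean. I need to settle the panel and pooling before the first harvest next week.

Loading the template and collecting NK1.1⁺ cells is what nearly anyone would do first. With C57BL/6J mice, that would favor CD27⁺ IFNγ producers. Our colony is FVB/n, however, where NK1.1 sits preferentially on CD27⁻, IL-17-biased cells. I would probably be running qPCR largely on Vγ6⁺ cells, the dominant lung subset.

My replacement template will run from live singlets through CD45⁺ CD3⁺ TCRδ⁺ to CD27⁺, with the final line set by a fluorescence-minus-one tube. I will accept both NK1.1⁺ and NK1.1⁻ cells within it, since neither is proven superior and I cannot afford needless losses. With only about 5,000 γδ cells recovered per lung, most of them CD27⁻, I need several independent pools per sex.

Support for the reversal is slim enough that I want a rehearsal. I will plot NK1.1 versus CD27 and check that CD3-bright, PD-1-high cells mostly stay outside my gate. Then I will compare IFNγ and IL-17A staining in the CD27⁺ and CD27⁻ fractions following a three-hour incubation with PMA, ionomycin and brefeldin A.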